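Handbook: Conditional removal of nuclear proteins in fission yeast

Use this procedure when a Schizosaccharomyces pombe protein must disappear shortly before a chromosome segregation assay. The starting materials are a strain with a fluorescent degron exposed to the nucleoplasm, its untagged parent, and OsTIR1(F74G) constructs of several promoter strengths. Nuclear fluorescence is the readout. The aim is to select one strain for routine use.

1. Build weak and moderate receptor strains first. In budding yeast, moderate ADH1 expression is sufficient, whereas very strong TDH3 expression can leave more target and increase loss before treatment.

2. Rank promoters by their strength in this species, because names do not transfer. The fission yeast adh1 promoter is strong.

3. Start with 0.5 µM adamantyl-auxin and image growing cells at 0, 15, 30, 60, 90 and 120 minutes. Sample early because, in budding yeast, fairly abundant targets can fall about 90% in half an hour.

4. Measure untagged background B and tagged, receptor-free signal N alongside each series F(t). Report 1 − (F(0) − B)/(N − B) as basal loss and (F(t) − B)/(F(0) − B) as the fraction remaining, since a strain can fail on either.

5. Keep the strain with least target at assay time and acceptable basal loss. The best level here is not established, particularly for scarce proteins, so let your measurements decide.

6. If removal is poor, finish this comparison before adding receptor or localisation signals, because there may already be too much receptor.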